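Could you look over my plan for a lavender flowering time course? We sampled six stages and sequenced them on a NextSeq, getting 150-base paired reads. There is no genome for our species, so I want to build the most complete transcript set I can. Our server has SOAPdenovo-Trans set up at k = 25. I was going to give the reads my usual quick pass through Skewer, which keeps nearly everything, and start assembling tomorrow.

A gentle pass normally preserves coverage and leaves errors to the assembler, but with SOAPdenovo-Trans at k = 25 it can cost about half the conserved genes you would otherwise recover. Trinity and Trans-ABySS benefit slightly from light trimming and are safer defaults, so decide on the assembler first.

If you stay with SOAPdenovo-Trans, correct the raw reads with Rcorrector. Then run Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. Hold to those settings even if a quarter of the reads go, because correction alone will not do the job.

On these strictly filtered reads, also try k = 21 and multiple k-mers, and run Trinity alongside. SOAPdenovo-Trans can then equal or beat Trinity's completeness, although multiple k-mers may cost contiguity and accuracy.

Q15 is a starting point, and the effect may differ in size with your instrument and read length. Assemble one stage after both light and strict trimming, then compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back before processing all six.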